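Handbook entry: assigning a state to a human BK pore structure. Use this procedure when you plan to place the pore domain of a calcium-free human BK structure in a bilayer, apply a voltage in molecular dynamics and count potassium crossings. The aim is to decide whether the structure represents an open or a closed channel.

1. Restrain the backbone for just 50 ns, so that water and lipids settle.
2. Release it for 200 ns without voltage. With CHARMM36m, the calcium-free Aplysia pore conducts like an open one when restrained, but once released it compacts, partly dries and carries roughly a tenth of the current.
3. Treat a known open structure identically, to reveal any general collapse.
4. Compare current and cavity water with and without restraints, because the human pore needs its own check.
5. Report both conformations if they differ, and never assign "open" from restrained runs alone.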